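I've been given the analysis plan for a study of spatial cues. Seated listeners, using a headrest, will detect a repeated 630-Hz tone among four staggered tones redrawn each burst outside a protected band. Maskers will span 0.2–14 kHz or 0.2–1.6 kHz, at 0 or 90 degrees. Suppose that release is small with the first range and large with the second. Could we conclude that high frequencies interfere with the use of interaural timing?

We would be comparing two improvements whose starting points may differ, because one background keeps its random elements much nearer the target. A cue can only relieve difficulty that exists, and close neighbours can create a great deal of it, probably by preventing the target from being heard separately.

Our broadband masker may leave most people near quiet before we even move it. Its small release would then be a floor effect, and we'd be attributing to binaural interference what the baselines could explain.

Restricting sparse random tones to three octaves around the signal can raise co-located thresholds by some 20 dB, to on-frequency levels, although density suggests only a few. The size is uncertain, but ample to produce this pattern. I'll ask for interleaved ranges, quiet thresholds and a condition matching tones per octave, to separate bandwidth from density. I'll compute release within each range, then plot it against each listener's co-located masking above quiet. Wherever the broadband baseline is near quiet, I'll report that there was too little masking to judge cue use.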